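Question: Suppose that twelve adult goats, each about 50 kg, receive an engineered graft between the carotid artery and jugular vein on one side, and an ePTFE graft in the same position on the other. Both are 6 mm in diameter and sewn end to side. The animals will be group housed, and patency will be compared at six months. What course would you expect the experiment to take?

Model answer: The design treats two sites as separate tests, although they jointly serve one organ. Paired structures tolerate injury largely because one can cover for the other. A procedure that harms both spends that reserve, and the organ may fail before either site reaches its measured endpoint.

The sites here are the veins draining the head. The control side offers no safety, because ePTFE, like engineered material, provokes wall thickening near the venous anastomosis. Unless collaterals compensate, venous pressure rises and fluid accumulates in the brain. I would therefore be prepared for fewer than twelve pairs, and for overoptimistic patency among those remaining.

The timing is known from experience: goats can develop bilateral jugular stenosis and brain edema requiring euthanasia within about four weeks. Its frequency is uncertain and laboratories disagree, so it must be checked locally.

I would implant one side only, randomizing material and side and adding animals for an unpaired comparison. If both sides had to be used, I would agree neurological humane endpoints and follow a small cohort past four weeks first. Both veins need weekly imaging. Bilateral narrowing signals danger to the brain even while the grafts flow well, and requires prompt veterinary review and more frequent checks.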